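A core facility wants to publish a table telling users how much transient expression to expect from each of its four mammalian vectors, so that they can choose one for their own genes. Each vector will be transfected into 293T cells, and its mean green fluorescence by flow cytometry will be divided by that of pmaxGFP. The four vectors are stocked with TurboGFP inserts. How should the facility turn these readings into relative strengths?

Put the identical reporter insert into all five backbones before calculating any ratio. The reason follows from how a reading arises.

Write a cell's fluorescence, approximately, as F = A + R × E. Here A is autofluorescence, E is the expression achieved by the vector and its delivery, and R is the detected signal per unit of expression for that reporter.

After background subtraction, the ratio between two samples is (R₁/R₂) × (E₁/E₂). Users need only the second factor. The first cannot be assumed to equal one, because in transiently transfected 293T cells TurboGFP gives lower brightness and percent positive than the kit GFP from the same backbone.

Counting positives offers no escape. A cell passes threshold T when E exceeds (T − A)/R, so that count also depends on R. With identical inserts, R is shared, whichever protein property determines it.

The facility should therefore clone the pmaxGFP insert into its four vectors and transfect them beside pmaxGFP and a nonfluorescent plasmid. At 48 hours, it should gate intact cells, set T from the nonfluorescent sample, and tabulate percent positive and mean positive intensity relative to pmaxGFP.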